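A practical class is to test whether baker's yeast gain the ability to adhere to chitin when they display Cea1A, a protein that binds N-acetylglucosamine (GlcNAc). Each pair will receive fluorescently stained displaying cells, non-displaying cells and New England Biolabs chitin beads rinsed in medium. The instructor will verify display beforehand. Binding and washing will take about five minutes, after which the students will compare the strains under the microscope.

The beads will only have been rinsed, and that detail decides what the class will see.

**1. What would the planned experiment show, and why would it mislead?**

It would show no specific adhesion. Baker's yeast displaying Cea1A fail to bind these untreated beads specifically in so short an assay, even with display verified. The same cells bind efficiently once the beads are partially digested with chitinase, so students would wrongly blame a functional protein. Cea1A mainly grips the non-reducing ends of sugar chains, and a greater supply of accessible ends is the likely, though unproven, explanation.

**2. How should the practical be run?**

Digest the beads ahead of class with a mixture of endo- and exochitinases from *Trichoderma viride*, holding some back untreated. The instructor will need to work out the conditions, beginning with 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 and 240 minutes. Rinse out the freed sugars so that they cannot compete.

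Each pair then sets up four tubes, covering both strains on both bead types. They suspend cells in SC-4 yeast medium plus 10 mM CaCl₂ and mix them 3:1 with beads. They dilute 200 µL of this with 1 mL of the same medium, invert, and leave it for two minutes. After another inversion and ten seconds of settling, they discard the supernatant, then perform the wash once more. Finally, they count free and attached cells in ten fields and compare attached cells per bead.

**3. What would justify concluding that Cea1A mediates adhesion?**

With digested beads, almost every remaining displaying cell should be attached, while control cells adhere poorly. Clumps alone are no evidence, because Cea1A also sticks cells together. If controls bind too, lower the background. If nothing binds, adjust digestion and check display, calcium and recognition of a defined GlcNAc ligand. When only displaying cells coat the digested beads and free GlcNAc inhibits them, accept the conclusion.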